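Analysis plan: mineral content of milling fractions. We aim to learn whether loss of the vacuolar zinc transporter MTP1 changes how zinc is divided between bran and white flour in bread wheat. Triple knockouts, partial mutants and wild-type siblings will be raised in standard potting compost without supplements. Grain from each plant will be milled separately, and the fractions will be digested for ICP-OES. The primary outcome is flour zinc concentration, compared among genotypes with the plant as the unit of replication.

Produce the knockout grain in sand and perlite under severe zinc restriction. Genotype the seedlings, wash every trace of compost from their roots, and transplant them into a 1:1 mix by volume. Supply a complete nutrient solution containing just 0.005 µM ZnSO₄ three times weekly until maturity. Treat all comparison genotypes identically.

The compost design would probably leave no knockout grain to mill. Without MTP1, stem nodes fail to retain surplus zinc, which reaches the flowers and sterilises both anthers and carpels. Ordinary compost supplies enough to do this, and even soil with half as much zinc gives no selfed seed.

Compare genotypes only within a growing regime, and report the milling results as applying to zinc-restricted plants. Expect whole-grain zinc of only about 15 mg/kg. Address enrichment separately, using fertile partial mutants and wild types with and without added zinc.

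The rescue rests on few plants of one cultivar. Before booking the mill, confirm that knockout pollen stains black with iodine and that seed set matches that of the siblings.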